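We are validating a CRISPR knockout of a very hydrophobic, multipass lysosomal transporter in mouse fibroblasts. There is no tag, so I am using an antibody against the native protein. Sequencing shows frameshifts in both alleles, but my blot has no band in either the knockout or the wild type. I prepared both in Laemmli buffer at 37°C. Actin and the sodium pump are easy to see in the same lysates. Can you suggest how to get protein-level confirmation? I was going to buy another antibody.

The standard move is to treat membrane samples at 37°C and blame the antibody if nothing shows, but this assumes that 37°C is harmless. For a very hydrophobic protein, that little warmth can turn a faint band into none. The sodium pump offers no reassurance, because one multipass protein can survive a treatment that hides another. Native proteins face this risk just as tagged ones do, so test an unwarmed preparation before you buy anything.

1. Collect new, washed pellets of both genotypes. The protein may have aggregated irreversibly in your existing samples.
2. Break down the DNA with DNase I ahead of any SDS, so the lysates can be pipetted without heating.
3. Combine each suspension 1:1 with 2× Laemmli buffer at room temperature. The final mixture should contain 2% SDS and 5% β-mercaptoethanol.
4. Make two tubes per genotype before any warming. Stand one at room temperature and one at 37°C for about 45 minutes. The room-temperature tube is the essential one.
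5. Blot equal quantities of all four together and include a long exposure. Your knockout serves as the negative control.
6. Adopt the temperature that best shows a band present in wild type and absent from knockout. It may sit 20–25% below the calculated mass, which need not indicate breakdown.
7. Should a specific band run at twice the expected size, take an extra aliquot to 80–85°C. A dimer is likely if that band goes and the monomer stays.

This remedy has only a small evidence base, and aggregation is an unproven explanation, so treat your paired wild-type lanes as the test. If both are blank, try immunofluorescence, vary extraction or transfer, check the transcript and reconsider the antibody. Until the wild type gives a band, the empty knockout lane confirms nothing.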